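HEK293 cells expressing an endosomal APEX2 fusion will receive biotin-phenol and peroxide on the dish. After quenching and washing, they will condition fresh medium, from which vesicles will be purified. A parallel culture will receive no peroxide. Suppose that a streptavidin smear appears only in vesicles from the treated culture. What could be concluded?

Model answer: Naturally biotinylated proteins cannot explain the smear, since they would also appear without peroxide.

Reacting first and collecting small particles later resembles a design that can fail, probably because the particles are too dilute during the reaction. Thus secreted vesicles exposed to reagents in conditioned medium can remain blank despite containing APEX2, and need pelleting before labelling. That difficulty requires the target to be out in the medium at the time. Here, the vesicles are collected from fresh medium added after quenching, so their proteins were tagged while still with the cells.

Labelling on the dish is appropriate, and the ordinary reading stands: some proteins near the fusion during the pulse were subsequently released in the vesicle fraction. Capture them on streptavidin beads for identification.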